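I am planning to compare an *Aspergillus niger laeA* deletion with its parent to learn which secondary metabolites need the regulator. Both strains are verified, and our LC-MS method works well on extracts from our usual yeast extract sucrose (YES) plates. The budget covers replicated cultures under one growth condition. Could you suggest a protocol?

Grow both strains on Czapek yeast autolysate (CYA) agar. YES yields slightly more compounds, but it lets the mutant make asperrubrol, atromentin and JBIR86, all of which require LaeA on CYA. Staying with YES could hide roughly half of the affected metabolites.

For one liter, use 30 g sucrose, 5 g yeast extract, 3 g NaNO₃, 1 g K₂HPO₄, 0.5 g KCl, 0.5 g MgSO₄·7H₂O, 10 mg FeSO₄·7H₂O, 10 mg ZnSO₄·7H₂O, 5 mg CuSO₄·5H₂O and 15 g agar.

Keep the cultures dark at 25 °C for seven days. Extract three plugs from each with ethyl acetate, dichloromethane and methanol, evaporate, and take up in methanol. Compare peak areas for losses and gains, including peaks that the parent lacks.

Confirm hits by complementation, and measure pH, because the mutant's weaker acidification could affect metabolites indirectly. State your conclusions for CYA only. The medium effect is known from just one lineage, so check it in yours with paired YES plates when funds allow.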